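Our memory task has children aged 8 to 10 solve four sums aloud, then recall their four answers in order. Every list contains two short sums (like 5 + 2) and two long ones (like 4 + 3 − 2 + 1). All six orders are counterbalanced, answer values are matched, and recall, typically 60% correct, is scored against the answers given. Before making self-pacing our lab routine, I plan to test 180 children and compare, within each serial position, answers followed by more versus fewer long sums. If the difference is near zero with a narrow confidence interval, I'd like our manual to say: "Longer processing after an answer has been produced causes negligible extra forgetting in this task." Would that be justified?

Let's see what we'd get if later processing really were harmless. An answer in a given position would be recalled equally well whether short or long sums followed it, provided nothing else differed. Recall at 60% leaves room to move, 180 children should give good precision, and matching values and scoring against the spoken answers deal with the obvious arithmetic problems.

But does anything else differ? Every list has exactly two long sums. If the first answer is followed by two long ones, it came from a short sum, and if it's followed by only one, it came from a long sum. At position three, a long final sum means one long sum so far, while a short final sum means two. Position four gives us no comparison. So more long sums after an answer always means fewer up to and including it.

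Now imagine that later long sums do cause forgetting. Could we still get zero? We could if long sums also hurt when they come earlier, and that's quite plausible. Working through 4 + 3 − 2 + 1 produces running totals of 7 and 5, which can compete with the real answers at recall, and the effort may leave a child less able to store what comes next. Say each long sum costs every answer in the list five percentage points, wherever it falls. Every list then carries the same ten-point cost, and your difference is exactly zero, even though lengthening a later sum does real harm.

Does counterbalancing rescue us? It doesn't, because the trade-off holds in all six orders. We could match the answer's own sum length at the middle positions, but we'd still be swapping a long sum before it for one after it. The costs needn't be equal, of course, but a narrow interval around zero couldn't tell us whether they were similar or both absent.

So that result wouldn't justify the sentence. It would show only that the placement of two long sums makes little difference. Before testing the 180 children, I'd let each position be short or long independently, giving sixteen list types, and compare answers whose own and preceding sum lengths match but whose later sums differ.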